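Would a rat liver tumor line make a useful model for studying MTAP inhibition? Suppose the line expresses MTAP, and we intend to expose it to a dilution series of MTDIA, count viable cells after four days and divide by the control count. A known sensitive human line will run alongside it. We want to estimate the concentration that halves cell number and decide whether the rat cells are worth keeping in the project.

Start with how a count arises. Control cells growing at rate g reach N₀ × exp(gt) at time t. In a simple model, treated cells keep that rate for a lag L, then slow by an amount d. The treated-to-control ratio is therefore:

R = 1 until the lag ends, and R = exp[−d(t − L)] afterward.

A ratio near 1 thus fits either resistance or a lag that has barely run its course. The positive control has its own L, so its response cannot separate the two.

Long delays occur in human prostate cancer lines. Given MTDIA and the MTAP substrate methylthioadenosine (MTA), they look resistant on day 4 but respond at nanomolar doses by day 12. Without added MTA they stay insensitive. The timing in rat liver cells is unsettled, so allow for the same behavior.

The design follows. We need a long t, added MTA, and a denominator that accounts for MTA's own effect.

1. Seed 125,000 cells per well in six-well plates, in triplicate, in 2 mL RPMI with 10% fetal bovine serum and 1% penicillin-streptomycin.
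2. After 24 hours, add vehicle or MTDIA from 1 nM to 1 mM, with and without 20 µM MTA. Include MTA-only wells.
3. Refresh medium and compounds every 48 hours.
4. Every 96 hours, trypsinize, count about 2% of the cells by trypan blue exclusion and replate the rest into a larger vessel, so that crowding does not limit g.
5. On days 4, 8 and 12, divide each combination count by the MTA-only count. For wells without MTA, divide by vehicle.
6. Find the absolute IC50, where R = 0.5, and report it with its duration and MTA concentration.

Even day 8 can miss a sensitive line. Keep the rat cells in the project through day 12, and judge them on that day's curve with MTA.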